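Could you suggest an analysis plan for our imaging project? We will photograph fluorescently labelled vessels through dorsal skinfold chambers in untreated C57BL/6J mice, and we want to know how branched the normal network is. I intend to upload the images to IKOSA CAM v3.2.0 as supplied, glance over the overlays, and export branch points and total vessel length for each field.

Have one person count the branches by hand. On chamber images, this tool can report up to about ten times the manual count, even with similar length and a convincing overlay. It probably does so by drawing thick vessels as meshes and marking junctions repeatedly, although different counting rules may contribute. Inspect the widest vessels first, looking for junctions inside the lumen. Then fix whether capillaries count, trace the vessels, skeletonize the tracing and count its junctions. Report those counts, and use the exported length only once it agrees with your tracings.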